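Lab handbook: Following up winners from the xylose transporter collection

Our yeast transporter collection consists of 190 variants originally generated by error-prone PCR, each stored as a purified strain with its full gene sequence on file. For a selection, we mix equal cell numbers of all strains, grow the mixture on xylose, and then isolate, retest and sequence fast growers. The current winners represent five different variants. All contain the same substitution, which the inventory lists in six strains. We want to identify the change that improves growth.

Take the shared substitution forward as the leading candidate. A mutation common to all winners is doubtful when it might have filled the library before selection, as can happen when a hidden template variant passes through a PCR or cloning bottleneck. For a pool of unknown composition, we check by sequencing about four unselected clones. This pool was assembled in equal shares from sequenced strains, so its composition is known and those extra reads are unnecessary.

1. Record the starting frequency from the inventory. Six strains out of 190 is about 3%. A neutral change this uncommon would almost never turn up in all five distinct winners by chance, so the ordinary interpretation of recurrence applies.

2. Match each winner to its stored sequence, including silent changes. This catches mix-ups and new mutations. Enter repeat isolates of a strain once, because they do not show the substitution working in another variant.

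3. Rank the other changes below the shared one. Give preference to different substitutions in the same part of the transporter, or with similar chemistry, because they may point to a second route to better uptake.

4. Make the shared substitution and each secondary candidate as single mutants. Start from a parent plasmid purified from one colony and verify every construct, so that any effect can be assigned to one change.

5. Put the constructs and the parent plasmid into fresh yeast, and compare growth on xylose using several transformants of each. Fresh cells matter because the selected strains may have acquired chromosomal changes that also help growth.

6. Combine any secondary candidate that fails alone with the shared substitution, and compare the double mutant with the shared substitution by itself. Some changes help only in the presence of another.

7. Log the substitution as enriched now, and as beneficial once the rebuilt mutant outgrows the parent. The selection justifies the ranking, while the growth comparison gives the size of the effect.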